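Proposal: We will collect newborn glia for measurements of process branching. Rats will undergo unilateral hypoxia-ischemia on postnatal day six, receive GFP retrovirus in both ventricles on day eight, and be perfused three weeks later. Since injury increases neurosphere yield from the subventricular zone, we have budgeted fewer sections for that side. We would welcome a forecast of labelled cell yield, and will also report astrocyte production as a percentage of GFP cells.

Review: Both your budget and your percentage rest on a total that the treatment can alter. Whatever disturbs a denominator passes into every result calculated from it. In chromatography with a carbon dioxide mobile phase, for example, a standard that emerges early can give erratic mass spectrometer signals, probably because the spray pulses, and dividing by it makes sound measurements noisy.

Your denominator, the GFP population, has a bias that averaging won't remove. Expect fewer labelled cells on the injured side. Retrovirus marks accessible dividing cells, mostly progenitors, and these are probably still depleted on day eight. The rare, resistant stem cells can expand and yield more neurospheres without making up the loss. You would run short of cells to trace, and could mistake a larger astrocyte share for greater production.

Please base the budget on what is infectable at injection. Harvest a pilot 48 hours after injecting, calculate R as the injured count divided by the contralateral count, and allow roughly 1/R times as much injured tissue. Measure R again at three weeks in the region you score. Multiply the fold change in astrocyte share by that value, and report the counts beside the percentages.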